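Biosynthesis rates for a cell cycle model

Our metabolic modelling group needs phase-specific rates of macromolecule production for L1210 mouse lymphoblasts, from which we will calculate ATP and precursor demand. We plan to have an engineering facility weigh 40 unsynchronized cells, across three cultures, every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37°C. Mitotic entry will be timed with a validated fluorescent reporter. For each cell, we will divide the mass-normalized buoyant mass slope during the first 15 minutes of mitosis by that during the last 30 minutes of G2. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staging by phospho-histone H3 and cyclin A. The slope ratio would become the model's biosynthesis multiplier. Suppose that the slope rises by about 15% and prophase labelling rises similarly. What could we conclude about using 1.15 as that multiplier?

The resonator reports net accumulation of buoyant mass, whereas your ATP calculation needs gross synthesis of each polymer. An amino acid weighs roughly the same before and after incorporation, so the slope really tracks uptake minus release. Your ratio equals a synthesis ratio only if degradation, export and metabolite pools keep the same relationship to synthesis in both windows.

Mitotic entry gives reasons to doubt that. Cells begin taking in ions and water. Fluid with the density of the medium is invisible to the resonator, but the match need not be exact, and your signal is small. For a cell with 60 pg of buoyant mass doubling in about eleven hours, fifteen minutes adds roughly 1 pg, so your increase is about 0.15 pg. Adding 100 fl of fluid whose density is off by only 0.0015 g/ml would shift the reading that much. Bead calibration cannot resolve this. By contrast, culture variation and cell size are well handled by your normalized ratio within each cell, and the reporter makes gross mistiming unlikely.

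Does the puromycin result rescue the number? Imagine that swelling supplied the entire 0.15 pg while ribosomes became somewhat busier, drawing on existing amino acid pools. You would see a steeper slope and brighter prophase cells, just as you would if the extra mass were all new polymer. Your two assays cannot distinguish these cases, and more cells would only sharpen the same ambiguous ratio.

The cases do predict different results when swelling is prevented. I would therefore add a group weighed with a swelling inhibitor, for example the sodium and proton exchange blocker EIPA, at a dose shown to stop the volume increase while preserving G2 growth. Label parallel treated cultures to confirm that translation is unaffected. A rise that vanishes under those conditions belongs to swelling, whereas one that survives is much more plausibly biosynthetic.

For now, leave 1.15 out of the model as a biosynthesis multiplier, and report the labelling as separate evidence about translation. Use the inhibited slope ratio once you have it, remembering that it describes net production and ATP demand also includes turnover.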